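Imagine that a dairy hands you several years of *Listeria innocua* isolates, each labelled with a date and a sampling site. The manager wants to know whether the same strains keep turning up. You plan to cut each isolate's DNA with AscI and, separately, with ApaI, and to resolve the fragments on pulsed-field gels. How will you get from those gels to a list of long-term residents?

Most of you would start by dropping every isolate that lacks one of the two profiles. That feels rigorous, but look at who leaves. Some Austrian dairy strains give good AscI patterns and no usable ApaI pattern, and among them are abundant types that return for years. Where they dominate, years of persistence can look like about one. Elsewhere, you need to check for the same loss.

So count your ApaI failures by AscI type and by run. Take a few failing isolates, prepare fresh, well-washed plugs, and digest with each enzyme alongside a control that ApaI cuts. A failed control means you fix the procedure and repeat. If everything cuts, carry on with both enzymes and fresh plugs.

If your suspects alone still fail with ApaI, your first move is to try typing the collection by AscI. Write "ApaI non-typeable" beside them, remembering that different sequence types share that label, so it proves no identity. Draw up the resident list with and without them to see the difference, and give the manager the one that keeps every good AscI pattern.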